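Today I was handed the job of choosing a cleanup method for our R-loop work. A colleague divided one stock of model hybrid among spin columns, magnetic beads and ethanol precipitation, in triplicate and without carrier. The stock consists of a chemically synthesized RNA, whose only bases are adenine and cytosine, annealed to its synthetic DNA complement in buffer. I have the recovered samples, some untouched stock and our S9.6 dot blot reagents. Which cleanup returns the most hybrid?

Before trusting spot intensity, I need to consider what else in these tubes could bind S9.6. With DNA from cells, the answer would include double-stranded RNA that outlasted RNase A. It can even mimic a mutant phenotype and its rescue. Such samples need RNase III throughout, with hybrid defined by the further loss on adding RNase H.

These tubes never contained cell material, though. Their single RNA has no guanine or uracil, so it cannot pair with itself into a normal duplex, and nobody added carrier RNA. There is no source of double-stranded RNA. I can use the straightforward blot and skip the paired digests.

1. I will bring all recovered samples to the same volume and buffer composition, and dilute untouched stock to represent complete recovery.
2. From that reference I will make a twofold dilution series, with buffer alone as the blank.
3. I will spot the same fraction of each sample beside the standards on one positively charged nylon membrane. Equalizing nucleic acid mass would erase the very losses I want to measure. Nothing gets heated or denatured.
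4. I will crosslink, block, incubate with S9.6, wash, apply the secondary antibody, wash again and image below saturation.
5. After subtracting the blank, I will convert intensities to hybrid amounts using the standards, respotting anything outside their range.
6. I will calculate percent recovery as 100 × hybrid recovered ÷ hybrid put in, then compare the averages and spread of the triplicates.

A consistently stronger spot here means that more hybrid came back. Since blots are only semiquantitative, I will treat small differences as a tie and choose on convenience. My recommendation will also say that it applies to this model duplex, because recovery depends on length and genomic R-loops may behave differently.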